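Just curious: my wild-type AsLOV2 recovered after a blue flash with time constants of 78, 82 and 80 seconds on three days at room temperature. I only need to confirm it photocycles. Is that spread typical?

Yes, that's typical, and tight for three separate days. Your values average 80 seconds with a standard deviation of 2, right where wild-type AsLOV2 should be at room temperature. A fraction of a degree or ordinary fitting error could account for the spread. You've confirmed that it photocycles, so note 80 ± 2 seconds and carry on.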